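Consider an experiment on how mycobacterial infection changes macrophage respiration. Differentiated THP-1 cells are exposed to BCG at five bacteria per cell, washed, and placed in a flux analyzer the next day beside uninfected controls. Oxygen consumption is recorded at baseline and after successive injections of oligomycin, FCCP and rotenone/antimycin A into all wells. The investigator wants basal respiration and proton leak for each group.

The final readings come from cells already exposed to FCCP. In heavily infected macrophages, this sequence can push oxygen consumption above baseline, probably through an oxidative burst. Subtracting those readings as background understates basal respiration and leak, sometimes making both negative.

Repeat the experiment, giving each group matched wells that receive vehicle instead of FCCP. Average their minimum rates after rotenone/antimycin A. Subtract this from the group's last baseline reading for basal respiration, and from its oligomycin minimum for leak. Evidence is limited, so compare final rates with and without FCCP.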